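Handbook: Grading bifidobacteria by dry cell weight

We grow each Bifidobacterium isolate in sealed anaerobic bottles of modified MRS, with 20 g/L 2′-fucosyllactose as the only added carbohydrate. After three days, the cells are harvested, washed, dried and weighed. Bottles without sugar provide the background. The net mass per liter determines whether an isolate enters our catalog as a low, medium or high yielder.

1. Before grading, run triplicate bottles at 2, 4, 6, 8, 10, 15 and 20 g/L. Biomass can fall as sugar rises, so 20 g/L may miss nearly half the attainable yield.
2. Plot net mass against concentration before blaming acid, because a simple acid ceiling predicts a flat top.
3. Repeat the best concentration independently to exclude a chance high value.
4. Grade on the confirmed peak, recording its concentration. Check each isolate, because evidence for the decline is narrow and optima may differ.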